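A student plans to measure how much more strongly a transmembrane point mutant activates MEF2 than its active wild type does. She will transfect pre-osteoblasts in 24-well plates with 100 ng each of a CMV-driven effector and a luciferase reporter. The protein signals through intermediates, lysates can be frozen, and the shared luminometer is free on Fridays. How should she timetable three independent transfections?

The timetable determines how long an overproduced protein acts before it is judged. When copies greatly exceed their natural number, differences tend to fade, perhaps because the cell's partners and disposal systems cannot keep pace. Thus, in Dictyostelium amoebae, overexpression can make a protein seem to occupy the centrosome throughout the cell cycle when it normally stays for minutes.

There the lost contrast is between stages, and here it would be between variants. With a next-day harvest, both may reach what is probably a saturated response, and the student could report a ratio near one for a mutant that is about three times as active. The intermediates offer no protection against this.

She should build each day around an early harvest. Adding the mix at 8 a.m. on Monday, Tuesday and Wednesday allows lysis at 5 p.m., about 9 hours later, with lysates frozen for Friday. Each run needs a neutral control and matching wells for an immunoblot. Because 9 hours is not a proven optimum, she should include 50 ng effector wells, balanced with neutral DNA, and accept the ratio if both variants exceed the control, rise with dose and are equally abundant.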